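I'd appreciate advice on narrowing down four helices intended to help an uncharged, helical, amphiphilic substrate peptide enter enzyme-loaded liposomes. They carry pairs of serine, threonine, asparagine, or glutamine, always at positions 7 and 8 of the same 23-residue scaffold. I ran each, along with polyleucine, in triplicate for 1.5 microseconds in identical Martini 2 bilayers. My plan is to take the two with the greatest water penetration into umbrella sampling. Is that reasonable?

Yes, rank them by water penetration and take the top two forward. That measure becomes misleading when designs place their polar residues at different depths, because residues near the midplane can help crossing by depleting lipid tails while admitting little water. Your substitutions all occupy positions 7 and 8 of one scaffold. You are comparing residue types at a common depth, where more water generally goes with a lower barrier.

Start by confirming that every helix spans the bilayer throughout its runs, and exclude any that doesn't. Your trajectories are long enough for this screen.

After discarding equilibration, count the water beads that are both within 2.5 nm of the helix laterally and within 2.0 nm of the membrane center vertically. Average over frames for each replica, then subtract the polyleucine mean. Since your site is off-center, view the two leaflets separately as well. A change on the side holding the polar pair can be easier to see that way.

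Sort the designs by excess water, largest first, and compare the gaps with the errors from your triplicates. The differences may be small. If second and third place cannot be distinguished, extend those runs or carry both forward.

Then run the umbrella sampling as planned, using the same substrate peptide and bilayer for each helix. The link between hydration and barrier rests on limited evidence, and not every lab finds the same thing, so check that the wetter helix does give the lower barrier. Adding the driest design would make that a sharper test. If full profiles cost too much, compare the peptide's free energy in the transmembrane state with that in the adsorbed state, which tracks the barrier for one fixed peptide.

Should the orders disagree, look at contacts between helix and substrate. Simulations of a helix alone cannot tell you how strongly the two attract each other.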